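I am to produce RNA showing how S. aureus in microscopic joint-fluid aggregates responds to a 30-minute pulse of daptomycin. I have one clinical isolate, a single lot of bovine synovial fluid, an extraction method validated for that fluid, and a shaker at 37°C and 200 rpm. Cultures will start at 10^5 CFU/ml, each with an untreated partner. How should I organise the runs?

Getting clean RNA from viscous fluid would be most people's worry, but the extraction is already validated. The open choice is when to give the pulse, and my subject won't hold still while I choose. Anything that assembles over time is a different specimen early and late, so a timetable picked for convenience also picks the specimen.

These cultures can contain 5–30 µm aggregates at about 6 hours and visible clumps by about 9. If I inoculate in the evening and pulse next morning, I may label the response of large clumps as that of microscopic aggregates. The untreated partners would share the problem, so they wouldn't expose it.

Size must therefore set the time of the pulse. Since labs get mixed results, I'll run a pilot in the actual tubes, looking for clumps by eye and measuring SYTO 9-stained aggregates on the confocal at 2, 4, 6 and 9 hours. I'll dose when most cells sit in 5–30 µm aggregates and none are visible, adding an equal volume of double-strength drug in synovial fluid. Both sizes occur in joints, so any claim about joint aggregates generally will need a second set, pulsed after clumps appear.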